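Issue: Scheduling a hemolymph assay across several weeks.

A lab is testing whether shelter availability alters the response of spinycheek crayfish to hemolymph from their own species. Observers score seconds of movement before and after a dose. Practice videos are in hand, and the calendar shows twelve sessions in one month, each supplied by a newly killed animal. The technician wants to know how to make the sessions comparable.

The stimulus here is pure hemolymph, and it comes from a different animal every session. Twelve separate donors mix individual chemistry with session effects. A single frozen pool would remove that variation, but the support for month-long storage concerns wound rinse from northern crayfish. Findings elsewhere are inconsistent, and hemolymph may behave differently.

Begin with a pilot. Pool material from at least three donors of both sexes, and immediately freeze single-session portions at −20°C. Compare thawed material, equally diluted fresh material and water. The fresh treatment is essential, because without it you cannot tell freezing damage from an assay that never worked. Include weaker doses, since saturation can disguise a loss.

Supply food odor before both five-minute observations, require 30 seconds of initial movement, and compute (after − before)/before.

If thawed and fresh cue score similarly, and below water, dilute one portion per session and use it promptly. Continue water controls to detect fading. If only fresh cue works, try frozen wound rinse in the same comparison before returning to daily donors.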